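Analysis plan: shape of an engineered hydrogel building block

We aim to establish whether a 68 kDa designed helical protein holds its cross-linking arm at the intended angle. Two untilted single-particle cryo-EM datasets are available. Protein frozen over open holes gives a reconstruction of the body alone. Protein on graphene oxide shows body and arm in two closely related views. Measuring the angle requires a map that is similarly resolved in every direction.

The conventional first choice would be to abandon the open-hole images and tilt the supported sample. We will defer this, because a body-only reconstruction reflects the commonest particles and does not exclude rarer, complete ones in complementary orientations.

The separately processed graphene oxide averages will define the arm density. Starting from the unfiltered open-hole stack, we will eliminate the large armless classes. The remainder will undergo successive rounds of 2D classification with more classes, ending when no new complete views arise. Inclusion will require secondary structure and a visible arm, with no minimum class size. We will not depend on 3D classification, which may distinguish completeness less well.

As this strategy has little supporting evidence, we will measure the intact fraction and its orientations. Complementary sets will be merged, deduplicated and refined, then assessed for directional resolution, helix count and arm clarity.

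If coverage is not restored, we will pilot 30–35° tilting. It reduces signal and helps inconsistently at this mass, so full collection will require clear additional views and an improved reconstruction.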